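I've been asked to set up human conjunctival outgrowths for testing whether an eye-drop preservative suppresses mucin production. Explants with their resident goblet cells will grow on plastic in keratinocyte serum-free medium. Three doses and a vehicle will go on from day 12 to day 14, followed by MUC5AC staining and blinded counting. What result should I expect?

I would be inferring a rate from how much is sitting in one place. But a pool records both filling and emptying, and can look healthy when little is moving. Macrophage counts in an inflamed mouse abdomen can be normal even when the cells migrate poorly, possibly because entry and exit both slow down.

My pool is the mucin in goblet cells, some of which may date from the donor. I expect positive cells in the vehicle wells, and perhaps just as many after treatment. I might then call the preservative harmless when there was no synthesis left to suppress.

In this medium, outgrowths can keep staining and secreting at day 14 although MUC5AC mRNA is undetectable and full-size protein has almost disappeared. So I'll pilot untreated cultures first. I'll freeze dispase-isolated epithelium from each donor on day 0 as my reference, and take outgrowths, without explants, on days 7 and 14. I need RT-qPCR with several stable reference genes, a blot of the smear around 500 kDa and above, and lectin assays of lysate and supernatant. I expect these cultures to fail, and I'll start dosing only under conditions where all four measures hold up.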